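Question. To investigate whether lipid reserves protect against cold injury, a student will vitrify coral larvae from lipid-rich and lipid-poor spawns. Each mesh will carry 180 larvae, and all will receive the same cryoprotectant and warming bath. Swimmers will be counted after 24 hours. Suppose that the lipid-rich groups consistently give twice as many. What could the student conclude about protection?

Model answer. The comparison uses the number of bodies as a measure of how little damage was done. Yet damage can move that number in either direction, since killing subtracts bodies while division into viable parts adds them. Groups can therefore differ in count because one breaks up more. If the lipid-rich larvae split more often, the student would mistake a form of injury for protection.

Coral larvae probably can fragment during vitrification and warming, with the pieces passing for ordinary, smaller swimmers. The result would thus establish only a higher yield of swimmers, however accurately the meshes were loaded.

To go further, the student should exclude stationary, spinning and irregular bodies, and photograph about 100 of the remaining swimmers per group with a scale. Volume is estimated as (4/3)πb²c, where b and c are half the major and minor axes of the outline. Each spawn needs its own untreated, age-matched controls, because the spawns may differ in size from the outset. If both groups keep their control volumes, the counts support better survival in the lipid-rich spawns. If either shifts strongly downward, its swimmers cannot each be counted as one surviving larva.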